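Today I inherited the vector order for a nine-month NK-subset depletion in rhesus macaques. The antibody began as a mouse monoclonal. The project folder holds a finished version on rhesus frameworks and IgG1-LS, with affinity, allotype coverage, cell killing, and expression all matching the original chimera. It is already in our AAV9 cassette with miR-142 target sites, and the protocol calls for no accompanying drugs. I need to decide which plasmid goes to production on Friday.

Most people would send the grafted version, and I see no reason to differ. I would object if we were about to spend months and risk affinity merely because heavily mutated HIV antibodies often provoke rejection. Unchanged mouse variable domains can support prolonged depletion, so I would then pilot those first.

Here the graft is finished and its function is intact, leaving neither cost to avoid. I will send it on Friday. Grafting cannot guarantee persistence, so I will still track serum levels, anti-drug antibodies, and target counts.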